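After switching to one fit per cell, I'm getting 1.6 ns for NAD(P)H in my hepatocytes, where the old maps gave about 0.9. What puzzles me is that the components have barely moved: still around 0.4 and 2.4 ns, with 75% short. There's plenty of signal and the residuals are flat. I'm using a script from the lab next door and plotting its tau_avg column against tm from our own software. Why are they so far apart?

The two columns are almost certainly different averages of the same decay. Your tm is amplitude weighted, while their tau_avg appears to be intensity weighted. Your own numbers show it:

- The amplitude-weighted mean is a1 × t1 + a2 × t2, with the amplitudes summing to one. That gives 0.75 × 0.4 + 0.25 × 2.4 = 0.9 ns, exactly your old value.
- The intensity-weighted mean is (a1 × t1² + a2 × t2²) / (a1 × t1 + a2 × t2). That gives 1.56 / 0.9, or about 1.7 ns, close to your 1.6 given the rounded inputs.

The gap is so large because the long component supplies only a quarter of the initial amplitude but lasts six times longer, so it contributes two thirds of the photons. With stable components and flat residuals, nothing suggests a problem with your cells or the fit.

To confirm, find the line defining tau_avg in the script and look for squared lifetimes, or for amplitudes converted to photon fractions before averaging. Alternatively, calculate both means from one cell's unrounded parameters and see which reproduces the column.

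You don't need to refit. Add an amplitude-weighted column calculated from each cell's exported components, dividing by a1 + a2 if the amplitudes are raw values or percentages, and plot that against tm. The points should fall near the identity line. A small remaining offset is normal, because fitting a pooled decay differs from averaging noisy pixel fits. If it is large enough to matter, check that both analyses use the same masks, instrument response and background treatment.

I'd report the amplitude-weighted mean, since it matches your earlier data and is the usual choice for NAD(P)H. The intensity-weighted version is more useful for comparison with mean photon arrival times. Put the formula in your methods, and give the columns explicit names such as tau_amp and tau_int.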